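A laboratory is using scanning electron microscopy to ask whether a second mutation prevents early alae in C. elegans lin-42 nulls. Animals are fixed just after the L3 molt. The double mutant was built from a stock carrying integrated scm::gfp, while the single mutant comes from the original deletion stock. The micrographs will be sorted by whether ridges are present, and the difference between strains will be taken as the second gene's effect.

A micrograph records the cuticle built by the whole genotype, including transgenes that are never illuminated. The planned comparison therefore gives:

Observed change = change from adding the reporter + change from adding the mutation to that marked strain.

Because scm::gfp can by itself remove nearly all precocious alae in a lin-42 null, the first term could explain everything. Eliminate it by comparing single and double mutants without the reporter, grown and staged alike. Evidence for this interference covers only one allele, so measure it in yours by including marked single mutants.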